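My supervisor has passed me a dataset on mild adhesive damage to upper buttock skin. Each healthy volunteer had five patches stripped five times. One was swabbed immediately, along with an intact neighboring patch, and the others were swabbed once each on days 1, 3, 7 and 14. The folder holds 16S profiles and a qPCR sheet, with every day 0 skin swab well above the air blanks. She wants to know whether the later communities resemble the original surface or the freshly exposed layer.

My instinct is to use the freshly stripped patch as the deeper baseline. When would that mislead me? It goes wrong when stripping removes the layers that hold the bacteria. On the upper buttock, that happens by about 15 strips, and a swab then gives little besides contaminants. Such an injury needs a separate, shallower reference at about 10 strips.

These patches received only five strips, and their day 0 swabs clearly exceed the blanks. Labs have had mixed results on depth, so the count alone would not settle it, and anyone repeating this should check their own qPCR. Ours shows that the exposed layer still held measurable bacterial DNA. Each patch was also swabbed only once, so earlier sampling did not disturb the follow-ups.

I will therefore use the freshly stripped sample as intended. For each volunteer, I will calculate weighted UniFrac distances from each later sample to their intact surface and their freshly exposed layer, then plot both against time.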